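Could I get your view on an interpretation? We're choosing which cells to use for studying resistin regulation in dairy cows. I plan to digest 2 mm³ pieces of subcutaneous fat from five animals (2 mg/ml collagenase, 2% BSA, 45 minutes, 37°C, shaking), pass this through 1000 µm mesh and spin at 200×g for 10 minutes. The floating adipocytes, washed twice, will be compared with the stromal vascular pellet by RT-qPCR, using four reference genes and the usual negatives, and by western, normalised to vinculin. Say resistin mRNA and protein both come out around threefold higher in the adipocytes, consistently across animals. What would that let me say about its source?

You could say that mature adipocytes are a source of resistin in this depot, and that they express it more strongly, relative to your references, than the stromal vascular fraction as a whole. That would make them the sensible cells to start with.

My first thought is about purity, because a 1000 µm mesh is coarse, and some stromal cells will ride up with the adipocytes even after two washes. Macrophages are a major source of resistin in humans, so could they explain your signal? Ordinary carryover would make the fractions look more alike. If resistin came only from stromal cells, diluting a few of them into adipocyte material should leave the floating layer below the pellet. To get threefold above it, the producing cells would have to float preferentially and be much more concentrated there than in the pellet. That is a stretch for washed adipocytes, so I would take the direction at face value.

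The normalisation also looks adequate for this purpose. Vinculin need not be equally abundant in the two fractions, so I wouldn't treat the protein ratio as an exact per-cell figure. However, the mRNA gives the same answer against four separate references, and each cow provides its own paired comparison. Finding the transcript also tells you that the cells are making resistin, which protein alone could not, since it might have been taken up from plasma.

I would write that resistin mRNA and protein are about threefold enriched in the adipocyte fraction of bovine subcutaneous fat, consistent with production by mature adipocytes. The pellet has some signal too, so I would stop short of calling them the only source. For your regulation experiments, go ahead with the adipocytes.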